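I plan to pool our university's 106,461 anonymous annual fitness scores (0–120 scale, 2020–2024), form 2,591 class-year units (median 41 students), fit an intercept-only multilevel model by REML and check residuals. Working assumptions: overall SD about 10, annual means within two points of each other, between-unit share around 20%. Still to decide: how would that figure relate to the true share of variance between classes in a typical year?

Each unit belongs to a single year, so an intercept-only model counts any shift between years, such as a change in test conditions, as variance between units. How much could that add? An SD of 10 gives a total variance of 100, of which about 20 lies between units. Annual means confined to a two-point range have a variance of at most about 1. Removing all of that leaves 19 out of 99, or roughly 19%.

Students also recur across years, but each contributes only one score to a given unit, so repetition cannot make different classmates resemble each other. It means successive units partly repeat the same information, which makes a conventional confidence interval somewhat too narrow while leaving the estimate essentially unchanged. Chance differences among means of about 41 students are already allowed for by the model.

The pooled figure should therefore be within about a percentage point of what single-year analyses would give on average. I can report that about a fifth of the variance in a typical year lies between classes.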